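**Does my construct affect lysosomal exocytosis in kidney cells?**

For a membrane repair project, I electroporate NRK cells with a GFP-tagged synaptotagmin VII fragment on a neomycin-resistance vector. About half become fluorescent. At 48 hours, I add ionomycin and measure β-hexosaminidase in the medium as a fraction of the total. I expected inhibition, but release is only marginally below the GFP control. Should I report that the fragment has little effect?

Not yet, because your nonfluorescent cells still release enzyme. Even complete inhibition in transfectants would only halve the stimulated signal.

Try a short G418 treatment. Start with double the cells, allow a day's recovery, select fragment and control cultures for the second day, then wash and assay matched viable numbers. In RBL-2H3 cells, 0.6 mg/ml can lift positives from about half to nearly 90% that quickly. That may not transfer to NRK, so first titrate the dose over the same window, checking the live GFP-positive fraction, survival and the control's ionomycin response.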